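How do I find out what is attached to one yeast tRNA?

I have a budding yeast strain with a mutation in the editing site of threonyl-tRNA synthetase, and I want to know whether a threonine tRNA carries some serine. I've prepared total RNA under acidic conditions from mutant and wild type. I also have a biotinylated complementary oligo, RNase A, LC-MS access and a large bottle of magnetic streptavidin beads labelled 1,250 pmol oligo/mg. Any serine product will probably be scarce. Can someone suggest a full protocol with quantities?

You can catch the tRNA, digest it on the beads, and look for seryl- and threonyl-adenosine. The quantity to watch most closely is bead mass. Being generous feels right for a rare product, but in a small digest, double the required beads can lose you well over half the signal. Impaired digestion is suspected, although product may also stick or become trapped.

1. Size the pellet as 1.25 × probe (pmol) ÷ capacity (pmol/mg). With 500 pmol of oligo, yours is 0.5 mg.
2. Incubate the oligo with 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, at 50°C for an hour. Let it cool, bind it to the beads, and wash with that buffer.
3. Suspend the pellet in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, stop with 2.2 µl of 50% trichloroacetic acid.
4. Spin, withdraw a set aliquot, and spike it with a constant amount of a standard such as leucine-enkephalin. Measure the remaining liquid too, since carried-over wash varies.
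5. Run LC-MS and add together each product's 2′ and 3′ peaks. Report (product area ÷ standard area) × (total supernatant volume ÷ aliquot volume).
6. Include a tube without RNase and another with an unrelated oligo. Neither should yield product.

Before comparing strains, run one RNA batch at 0.25, 0.5 and 1 mg of beads in triplicate, and pick the smallest amount with near-peak signal. This matters because the recommendation has a slim basis and the optimum could be lower. Extra beads can still help if capacity falls far short of the probe, and the loss may not occur in bigger digests or after elution.

If the serine peak is faint, increase RNA first. Give both strains equal RNA and equal beads, since signal need not scale proportionally with input and a recovery change can look like a charging change.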